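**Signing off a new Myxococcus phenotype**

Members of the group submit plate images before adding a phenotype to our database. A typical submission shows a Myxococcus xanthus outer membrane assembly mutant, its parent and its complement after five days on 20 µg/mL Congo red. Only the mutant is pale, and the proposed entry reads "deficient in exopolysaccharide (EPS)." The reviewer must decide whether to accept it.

1. Request dilution counts with and without Congo red, because the dye can inhibit envelope mutants and make them look pale. Complementation rescues that too.
2. Divide each strain's titer with dye by its titer without. A lower ratio than the parent's reveals sensitivity.
3. Require separate calcofluor white and trypan blue plates, with comparable growth and an EPS-negative control, to assess EPS independently.
4. Accept the entry if several stains are weak. If survival falls but both alternatives stain normally, record dye sensitivity with no detectable EPS defect.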